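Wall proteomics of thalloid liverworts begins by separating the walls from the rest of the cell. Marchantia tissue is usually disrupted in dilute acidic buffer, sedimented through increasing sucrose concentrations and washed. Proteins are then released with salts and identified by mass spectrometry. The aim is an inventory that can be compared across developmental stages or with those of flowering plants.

The decisive choice is made while the tissue is still whole. Mature thalli can yield nearly black extracts, in which oxidized phenolics attach to proteins. A total phenolic assay gives no warning, since Brachypodium leaves contain similar amounts and extract cleanly. Dithiothreitol (DTT) is insufficient on its own, probably because acid suppresses its reactive form, and subsequent gel filtration does not decolorize the sample.

Prepare 5 mM sodium acetate containing 0.4 M sucrose and about 1% polyvinylpolypyrrolidone. Immediately before use, add protease inhibitors, 20 mM DTT and 10 mM tris(2-carboxyethyl)phosphine (TCEP), which retains activity under acidic conditions. Bring the pH back to 4.6, then blend for 30 seconds at 4°C. Continue with the sucrose steps, washing and freeze-drying, and extract twice each with 0.2 M calcium chloride and 2 M lithium chloride.

A light brown tint is normal because phenolics remain. The practice rests on improved color and successful proteomics in one species, and the best dose is unknown. Test your oldest thalli first, checking that replicate extracts give matching, well-resolved electrophoretic bands.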